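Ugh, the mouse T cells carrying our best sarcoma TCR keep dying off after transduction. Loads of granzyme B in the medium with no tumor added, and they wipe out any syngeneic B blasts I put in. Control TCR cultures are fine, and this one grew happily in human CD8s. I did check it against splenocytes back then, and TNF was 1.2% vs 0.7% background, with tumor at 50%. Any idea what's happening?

This looks like fratricide. Most likely the TCR recognizes a self peptide on activated mouse lymphocytes, so your T cells kill each other and the B blasts. Human CD8s would escape if they lack the restricting MHC or the peptide. The splenocyte result doesn't clear it: a self-reactive TCR can give barely any TNF on normal cells while clearly degranulating, probably because they present less antigen than tumor and degranulation needs less than TNF production. Your 1.2% may have been a weak real signal, and resting cells may also display much less antigen than blasts.

My first suspect is the intended antigen, since many tumor antigens rise with proliferation. Next is a cross-reactive peptide, particularly if the TCR is affinity-enhanced. Less likely is mispairing with endogenous mouse chains, creating new self-reactivity. Tonic signaling alone wouldn't readily explain the B blast killing.

The quickest test uses your human CD8s carrying this TCR, with control TCR cells alongside. Coexpress mouse CD8α and CD8β if you haven't, since human CD8 supports recognition of mouse MHC poorly. Run four-hour killing and CD107a assays against fresh and cultured splenocytes, 48-hour LPS B blasts and activated mouse T cells, with and without an antibody blocking the restricting MHC. Add anti-CD107a at the start, since surface exposure is transient. Reproducible, blockable CD107a or killing implicates the TCR itself, even without TNF. Then knock out the source gene in the blasts. Protection means on-target recognition, while continued killing means cross-reactivity. If only mouse effectors kill despite matched coreceptors, suspect mispairing and knock out endogenous Trac and Trbc, making sure the guides spare your construct.

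To grow the cells meanwhile, try 50 nM dasatinib from transduction onward, washing it out a day before assays, though it may slow expansion. A more lasting fix is deleting the source gene, if it's responsible and dispensable, or the restricting MHC in the T cells. MHC loss can invite NK rejection after transfer.

Neither fix protects the recipient's own cells, so check marrow progenitors and activated lymphocytes before any efficacy study. If they're killed at ratios similar to the sarcoma, I'd move to a lower-affinity variant or another TCR. Counterscreen any replacement by CD107a alongside TNF, and recheck other class I-restricted TCRs you cleared on TNF alone.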